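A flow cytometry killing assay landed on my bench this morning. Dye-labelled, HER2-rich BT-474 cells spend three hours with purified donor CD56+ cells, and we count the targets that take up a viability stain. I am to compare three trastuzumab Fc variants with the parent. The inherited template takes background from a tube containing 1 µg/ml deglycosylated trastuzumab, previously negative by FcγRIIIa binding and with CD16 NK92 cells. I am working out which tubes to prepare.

Each stained target has died spontaneously, through natural killing or through antibody-directed killing. My background should contain only the first two, but the template's tube may contain all three. Primary cells are far more responsive than NK92 cells, whichever instrument counts the deaths. I should allow for a deglycosylated curve displaced about 200-fold, reaching perhaps 40% of parental killing at that dose. Deducting it everywhere would shrink the plateaus and push low doses below zero.

I will therefore treat it as a fifth antibody. Each donor's rested cells get all five at matching tenfold dilutions from 1,000 down to 0.0001 ng/ml, at five effectors per target. From the dead-target percentages I will calculate 100 × (sample − targets alone)/(100 − targets alone), then deduct the corresponding value for antibody-free cocultures.

I will compare logistic fits within donors, using top-dose killing and the shift at equal killing for unfinished curves. The cause of residual activity is unsettled, so if I see any, I will try CD16 blockade and check purity. About 0.5% glycosylated antibody could account for it.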